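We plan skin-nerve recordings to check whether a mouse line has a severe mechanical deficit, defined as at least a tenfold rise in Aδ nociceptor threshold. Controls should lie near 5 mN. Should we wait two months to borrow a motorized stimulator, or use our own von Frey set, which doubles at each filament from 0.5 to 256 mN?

With any stepped scale, ask whether the change you care about could fit between two steps. When it can, different values receive the same score. That is how filaments may conceal a 50% threshold rise and make a treatment seem to affect only suprathreshold firing.

Your criterion is far too large to hide that way. A tenfold rise spans more than three doublings: a 5 mN fiber scores 8, while a 50 mN fiber scores 64. Both lie comfortably within your set, and rounding cannot bring them together.

Use the filaments now. Apply them in ascending order to the most sensitive spot and compare genotypes as usual.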